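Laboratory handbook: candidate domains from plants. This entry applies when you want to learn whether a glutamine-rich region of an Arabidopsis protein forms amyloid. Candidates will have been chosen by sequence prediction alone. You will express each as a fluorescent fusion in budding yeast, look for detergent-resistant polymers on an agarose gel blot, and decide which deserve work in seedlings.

Ordinarily one looks for an unheated smear that disappears on boiling, but an amyloid can fail both halves of that test. In budding yeast, YFP fusions of the Ogataea methanolica Sup35 N and NM regions form polymers that boiling only partly dissolves. The N polymers, which seem too bulky to migrate intact, enter the gel only after boiling. Plant domains could follow either pattern, so allow for both.

1. Clear the lysate at 1,600 g for 10 minutes. A gentle spin removes debris while limiting the loss of polymers.

2. Bring it to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol. The detergent disperses most ordinary complexes.

3. Divide the sample. Keep one portion at room temperature for 7 minutes and boil the other for 7 minutes. This is the step that matters most, because heat makes some polymers visible and destroys others.

4. Treat a heat-sensitive amyloid, such as that of S. cerevisiae Sup35, identically. Its collapse on the same gel confirms that the heating was adequate.

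5. Run the portions side by side on 1.8% agarose with 0.1% SDS, then blot for the tag. Adjacent lanes make the comparison easy.

6. Record a smear in either lane as evidence of amyloid. Insisting on conversion to monomer would exclude polymers that tolerate boiling.

7. Stain cells with 30 μM thioflavin T for 20 minutes. A smear cannot establish amyloid structure by itself, so it needs independent support.

8. Check that the assemblies also persist through 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. Read this together with the staining, since condensates can acquire resistance without detectable amyloid filaments.

Enter a candidate as gel-negative only after reading both lanes. Take forward into seedlings those that smear in at least one lane and pass both tests in cells.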